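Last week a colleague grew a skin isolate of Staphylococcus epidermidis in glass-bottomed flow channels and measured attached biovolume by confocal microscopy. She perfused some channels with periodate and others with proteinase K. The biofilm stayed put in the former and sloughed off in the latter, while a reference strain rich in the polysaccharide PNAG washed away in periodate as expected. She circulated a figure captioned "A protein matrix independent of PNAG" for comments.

**Review:** The images support a role for protein, but the claim of independence should wait. Periodate appears to open PNAG's sugar rings while leaving the chain connected, so a biofilm that relies on the polymer may remain standing. Imaging inherits this weakness from the reagent. Neither the reference channel nor the protease result excludes a matrix that needs both components.

She should add replicate channels treated with dispersin B, which severs the PNAG backbone. The plate conditions of 20 µg/ml for 30 minutes at 30°C are a starting point, to be verified in her device with known PNAG-dependent and PNAG-independent biofilms. Buffer controls need identical flow. Percentage removal is then 100 × (1 − treated/control), using background-corrected biovolumes.

If dispersin B also causes loss beyond channel-to-channel variation, the caption should say "mixed PNAG and protein matrix". No loss, together with a negative anti-PNAG blot, would justify her original wording.

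Periodate resistance appears in some labs and not others. Parallel periodate channels will reveal whether hers has blot-positive biofilms that resist oxidation yet detach with dispersin B.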